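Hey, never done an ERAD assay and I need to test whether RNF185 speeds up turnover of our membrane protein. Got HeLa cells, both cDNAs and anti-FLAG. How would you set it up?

I'd run a cycloheximide chase comparing empty vector, wild-type RNF185 and a RING-dead mutant. I'm assuming only your substrate carries FLAG. Put it under a moderate promoter, such as SFFV U3, because CMV-driven substrate may saturate ERAD and hide real effects. RNF185 can use CMV.

1. Seed HeLa in 6 cm dishes to reach about 70% confluence at transfection.

2. Pilot 100, 200 and 500 ng of substrate and keep the lowest dose you can reliably quantify. Transfect that with 1 µg of ligase or vector, made up to 2 µg with empty vector. An existing CMV construct is fine if the protein turns over and lowering the dose doesn't speed that up.

3. The next morning, split each dish into five wells of a 12-well plate so all time points start equal.

4. A day later, add 100 µg/ml cycloheximide and harvest at 0, 2, 4 and 8 hours. Give the fifth well cycloheximide plus 10 µM MG132 for 8 hours.

5. Lyse in RIPA with protease inhibitors. Warm in sample buffer at 37°C for 20 minutes, since boiling aggregates many membrane proteins.

6. Blot for FLAG and tubulin, and confirm RNF185 expression. Quantify unsaturated bands against each condition's own time zero, across three experiments.

You're looking for faster loss with wild-type RNF185 only, rescued by MG132. If most is gone by two hours, sample every 30 minutes.

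HeLa cells have their own RNF185, and its partners, including membralin, may be limiting. If overexpression does nothing, chase after 48 to 72 hours of RNF185 siRNA, with and without knockdown of its paralog RNF5.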